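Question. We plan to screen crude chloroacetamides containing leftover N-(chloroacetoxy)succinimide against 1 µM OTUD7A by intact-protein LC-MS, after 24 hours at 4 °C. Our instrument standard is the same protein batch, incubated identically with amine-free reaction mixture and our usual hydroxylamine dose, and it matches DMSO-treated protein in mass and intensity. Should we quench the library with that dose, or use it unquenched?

Model answer. A quencher stays in the mixture, and substances that accompany a sample can silence its assay. Enzymes that detect a diatom sugar polymer, for example, can fail in concentrated culture medium, possibly because other polymers inhibit them.

For that kind of failure here, the protein would have to be sensitive to hydroxylamine. Its close homologue OTUD7B is, and can lose its mass spectrum, taking any evidence of hits with it. However, the instrument standard already exposes this very batch to the intended dose under the screening conditions, and its intensity is undiminished.

Quench as usual, since leftover ester could otherwise acylate the protein. Treat an aliquot immediately before use, dilute the products to 50 µM, and score the expected single adducts.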